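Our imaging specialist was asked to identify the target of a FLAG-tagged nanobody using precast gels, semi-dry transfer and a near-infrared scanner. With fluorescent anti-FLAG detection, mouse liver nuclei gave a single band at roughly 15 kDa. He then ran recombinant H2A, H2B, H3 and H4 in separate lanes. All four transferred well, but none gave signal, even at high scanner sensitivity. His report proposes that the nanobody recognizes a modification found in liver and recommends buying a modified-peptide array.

The array is premature, because his standards never put two histones in the same lane. In extract, neighboring histones overlap and can probably refold together as SDS leaves the membrane. A nanobody specific for the H2A–H2B dimer can therefore give one band in extract and none with either subunit. A sensitive scanner cannot detect an epitope that has not formed.

The essential repair is to load partners together. He should run extract, then H2A, H3, H2B and H4 in that order, so that spillover cannot unite partners. After a buffer lane come H2A with H2B, H3 with H4, and all four. Preassembled complexes are preferable, although equimolar mixtures will serve. Each histone should be present in the same amount throughout, starting around 0.5–1 µg and adjusted to match histone staining in a reactive extract load.

He should retain his gel type and transfer program, since sharper separation could remove the overlap. After verifying transfer, he should cut off a section carrying duplicate extract and four-histone lanes and give it anti-FLAG alone, while probing the rest normally.

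Any histone that reacts alone is sufficient for binding. A positive pair with negative components indicates partner dependence. If only the complete mixture reacts, he should leave out one histone at a time.

Two checks follow. For an overlay, he should blot the partners separately, incubate replicate strips with soluble partner or buffer, wash, and probe. Only strips given the complementary histone should light up. For an ELISA, he should coat single histones, dimers, H3–H4 tetramers and nucleosomes in dilutions from about 10 µg/mL. An irrelevant nanobody measures background, and conventional histone antibodies verify that negative wells contain protein.

Evidence for this behavior is thin, and these tests will not reveal whether both subunits touch the nanobody. Modifications become the priority if assembled complexes also fail.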